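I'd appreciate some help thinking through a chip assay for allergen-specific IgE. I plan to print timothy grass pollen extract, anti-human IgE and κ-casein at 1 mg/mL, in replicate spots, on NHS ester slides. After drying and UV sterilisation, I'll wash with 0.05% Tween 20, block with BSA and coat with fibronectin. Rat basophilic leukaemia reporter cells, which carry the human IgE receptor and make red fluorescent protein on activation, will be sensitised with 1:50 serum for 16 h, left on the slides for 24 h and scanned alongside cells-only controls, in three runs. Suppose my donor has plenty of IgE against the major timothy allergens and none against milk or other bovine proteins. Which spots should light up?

NHS esters couple proteins through their lysines, so my first thought is whether attachment could hide the IgE epitopes or the surface itself could trigger the cells. Coupling occurs in many orientations, though, and timothy extract contains several major allergens with multiple epitopes. Nearly all would have to be lost to silence a strongly sensitised donor, and immobilised allergen is well suited to cross-linking receptor-bound IgE. Leftover esters are hydrolysed or consumed during washing and blocking, so the cells meet a BSA and fibronectin coat. Any background from that coat would be shared across the slide, and your cells-only controls would reveal spots that activate without serum.

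The timothy and anti-human IgE spots should both light up. Timothy cross-links the allergen-specific IgE, while anti-IgE cross-links bound human IgE of any specificity. The κ-casein spots should stay at background, as should the blocked surface, since your donor has no IgE against bovine proteins. Unsensitised cells should remain dark on all three, and 24 hours is enough for the red reporter to accumulate.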